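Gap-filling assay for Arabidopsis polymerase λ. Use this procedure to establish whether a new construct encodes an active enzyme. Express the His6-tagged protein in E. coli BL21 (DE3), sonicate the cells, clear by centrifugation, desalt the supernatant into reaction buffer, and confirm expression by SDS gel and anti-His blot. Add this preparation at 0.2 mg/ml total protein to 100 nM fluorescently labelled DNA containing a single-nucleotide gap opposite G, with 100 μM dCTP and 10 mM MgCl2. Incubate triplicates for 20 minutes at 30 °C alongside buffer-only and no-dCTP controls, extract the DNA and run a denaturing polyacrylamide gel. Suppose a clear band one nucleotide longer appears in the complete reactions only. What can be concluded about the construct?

The preparation is an unfractionated lysate, so it still contains the E. coli DNA polymerases. Desalting removes nucleotides and other small molecules but retains proteins. Polymerase I, present at several hundred copies per cell, readily fills single-nucleotide gaps. At 0.2 mg/ml total protein, it would be very roughly in the nanomolar range, enough to extend much of a 100 nM substrate in 20 minutes. With only dCTP supplied, it would give the same one-nucleotide product as polymerase λ.

The controls do not separate these possibilities. The buffer-only reaction lacks both host and recombinant enzymes, and omitting dCTP stops both. The blot establishes expression only.

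The band therefore shows that the extract has gap-filling activity, but not that the construct is active. An inactive construct would probably give it too. Purify the protein by nickel affinity followed by heparin or ion-exchange chromatography, and assay it beside identically prepared empty-vector and catalytic aspartate mutant samples. Activity that tracks with the wild-type protein and is absent from both controls can be assigned to polymerase λ.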